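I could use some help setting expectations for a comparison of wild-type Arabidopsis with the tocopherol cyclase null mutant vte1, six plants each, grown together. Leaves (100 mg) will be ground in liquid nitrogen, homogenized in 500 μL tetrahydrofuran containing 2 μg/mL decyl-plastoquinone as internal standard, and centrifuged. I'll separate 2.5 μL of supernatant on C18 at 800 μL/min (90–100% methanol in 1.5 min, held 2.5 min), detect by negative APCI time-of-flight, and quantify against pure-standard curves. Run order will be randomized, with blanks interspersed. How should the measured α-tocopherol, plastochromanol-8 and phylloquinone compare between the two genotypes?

Let's follow each compound from the chloroplast. Tocopherol cyclase closes the ring that makes γ-tocopherol, which is then methylated to α-tocopherol. It also converts plastoquinol-9 into plastochromanol-8. In a null we lose both products and accumulate the tocopherol precursor, dimethylphytylbenzoquinol. Phylloquinone is made without this enzyme.

Now we extract. Tetrahydrofuran mixes with the leaf water and dissolves these lipids well, and we have no partition or drying step in which to lose them. The little that remains in the pellet should be similar in both genotypes.

On the column, we ask whether the unused substrates could impersonate the products. Plastoquinol-9 has the same formula as plastochromanol-8, so accurate mass cannot distinguish them, and coelution would give us a false signal in the mutant. However, the quinol has two free hydroxyls against the chromanol's one and should elute appreciably earlier on C18. Our pure standard gives us the retention time to integrate. Likewise, the reduced tocopherol precursor is an isomer of γ-tocopherol, but it is 14 mass units away from α-tocopherol.

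At the source, coeluting leaf compounds could alter ionization, and a single internal standard won't correct every retention time. But APCI is relatively resistant to this, we inject only about 0.4 mg of leaf equivalent, and the two matrices are very similar. A bias of a few tens of percent could shift absolute concentrations, but it would largely cancel for phylloquinone and could not create or conceal the loss of an abundant compound.

So we expect clear α-tocopherol and smaller plastochromanol-8 amounts in wild type, with both at or below detection in vte1, while phylloquinone should be about the same in both. We report the missing compounds as below the detection limit, assigning peaks by retention time as well as mass.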